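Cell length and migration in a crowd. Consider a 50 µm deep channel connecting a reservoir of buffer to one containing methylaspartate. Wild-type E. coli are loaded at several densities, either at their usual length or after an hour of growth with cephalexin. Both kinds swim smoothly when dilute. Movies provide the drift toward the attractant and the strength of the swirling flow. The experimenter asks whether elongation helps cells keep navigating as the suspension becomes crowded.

The first requirement is a strain that remains dispersed at both lengths. Where the adhesin Antigen 43 is expressed, cephalexin elongation can greatly increase aggregation, so a simple treated versus untreated comparison mixes shape with adhesion. Clumps might slow drift and exaggerate correlations, although this bias is not well characterized. Because sticking requires collisions, neither smooth dilute swimming nor normalization rules it out.

Examine both preparations microscopically under the most crowded, most prolonged conditions planned. If Antigen 43 causes clumping, perform the entire comparison in Δflu. Validate the deletion by showing that untreated cells retain parental flow and chemotaxis, and that treated cells swim normally and stay separate.

Next, divide drift by the motile fraction and the squared swimming speed measured at that density. Express the result relative to each length's dilute value, and compare at equal volume fraction. In a channel this deep, longer cells may swirl less and preserve more chemotaxis. Support for that trend is limited, so test it by plotting normalized chemotaxis against flow strength for both lengths.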